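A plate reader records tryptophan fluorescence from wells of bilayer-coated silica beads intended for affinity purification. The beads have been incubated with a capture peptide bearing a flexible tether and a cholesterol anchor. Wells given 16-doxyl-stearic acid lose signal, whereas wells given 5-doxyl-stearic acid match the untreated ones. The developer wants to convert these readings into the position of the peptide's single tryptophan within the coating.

Quenching scales roughly with ∫p(z)q(z)dz, where p and q are the tryptophan and quencher distributions over depth z. For 16-doxyl, q probably extends to the interface, so surface residues can produce overlap too. Its signal alone therefore cannot determine z.

Acrylamide's distribution lies mainly in water. Hence Ksv, the slope of unquenched over quenched intensity against acrylamide concentration, reports exposure. Measure it and the emission spectrum with and without beads. A largely preserved slope without a blue shift implies either surface tryptophan or free peptide. Exclude the latter by pelleting the beads and confirming that the peptide follows.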